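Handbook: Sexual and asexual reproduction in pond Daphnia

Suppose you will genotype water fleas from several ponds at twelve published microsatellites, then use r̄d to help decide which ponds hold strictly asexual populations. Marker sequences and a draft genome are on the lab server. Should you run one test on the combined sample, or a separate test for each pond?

A rushed test could mislabel sexual populations as clonal either way. Overlapping markers, known from a fungal panel and possible in Daphnia, probably raise r̄d, though the amount is unknown.

1. Place the markers on the genome with blastn, because names don't reveal overlap.
2. Where several overlap or adjoin, start by trying just one, since the test assumes unlinked loci.
3. Redo genotype assignment and clone correction, as genotypes may merge.
4. Test each pond separately with 999 permutations, because pooling can create association.
5. If trimming changes the answer, use the trimmed result and flag possible power loss.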